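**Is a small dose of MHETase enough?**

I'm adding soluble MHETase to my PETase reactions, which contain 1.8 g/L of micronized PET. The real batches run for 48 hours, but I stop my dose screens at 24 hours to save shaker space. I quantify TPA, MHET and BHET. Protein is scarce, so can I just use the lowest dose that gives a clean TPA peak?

Your screen ends a day before your batches do. Even a little free MHETase can slow depolymerization, while relief from MHET inhibition comes late. Cleaner TPA can accompany falling conversion at 24 hours, with an intermediate dose winning only around 48.

Keep PETase fixed, try MHETase-to-PETase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and sample every 12 hours. Choose by 48-hour conversion, calculated as summed product moles × 192.2 g/mol ÷ initial PET mass. Experience varies across labs, so check your pair against PETase alone at each time.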